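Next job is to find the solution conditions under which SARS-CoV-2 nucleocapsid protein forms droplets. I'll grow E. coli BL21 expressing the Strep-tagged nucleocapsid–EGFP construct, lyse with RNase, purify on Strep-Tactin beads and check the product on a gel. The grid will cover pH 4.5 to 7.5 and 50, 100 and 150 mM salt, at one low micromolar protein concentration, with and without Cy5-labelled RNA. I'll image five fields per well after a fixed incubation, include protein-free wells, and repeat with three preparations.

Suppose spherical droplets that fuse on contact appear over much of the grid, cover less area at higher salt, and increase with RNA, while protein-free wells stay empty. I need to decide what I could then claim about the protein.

Following the protein from the cell, I first notice that EGFP stays attached throughout. Could it create the droplets? Its self-association constant is roughly 100 µM, so only a few percent would pair at my concentration. It could shift the phase boundary, but it poorly explains salt-sensitive, RNA-enhanced condensation, which fits nucleocapsid's charged, disordered regions.

Next I ask what accompanies it off the beads. Protected bacterial RNA could survive lysis unseen on a protein gel, so I should check A260/A280 and describe the baseline as having no added RNA. Residual RNase would tend to weaken the RNA effect, so it would not explain an increase.

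At imaging, EGFP dims sharply below about pH 6. Acidic wells could therefore contain droplets that fluorescence thresholding misses, and I should score those by transmitted light.

I could claim that the tagged nucleocapsid forms liquid-like condensates in vitro at this concentration, favoured by lower salt and added RNA, consistent with electrostatic interactions. Nucleocapsid is very probably the driver, which an EGFP-only well would readily check. The exact boundaries would apply to this construct, and I would not yet have shown condensation in infected cells.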